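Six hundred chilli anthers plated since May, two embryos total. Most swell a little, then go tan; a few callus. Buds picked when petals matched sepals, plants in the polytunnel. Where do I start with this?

Start by checking the microspore stage. Petals matching sepals is a sweet pepper guide and can be well off in chillies. Stain anthers from five bud sizes with DAPI or acetocarmine, and pick the size with mostly late uninucleate to early binucleate cells. A little purple at the anther tip often marks it. Tanning alone means little, as productive anthers brown too.

If staging is right, I would check these in order:

- Donor stress is likely in a summer polytunnel, especially above 30 °C. Use young, shaded plants, remove fruit and pick early in the morning. Many empty microspores in fresh buds point to this.
- Induction may be inadequate. Try Dumas de Vaulx C medium with 0.01 mg/L each of 2,4-D and kinetin for eight days at 35 °C in darkness. Move to 25 °C in light, then on day 12 to R medium with 0.1 mg/L kinetin.
- Your variety may simply be poor, as many chillies are. Include a known responsive pepper, and if only that works, blame genotype.

Next time, split 200 staged anthers per variety between that method and MS with 0.25% charcoal, 4 mg/L NAA, 0.5 mg/L BAP and 10 mg/L silver nitrate, keeping them for ten weeks. If both fail, try shed-microspore culture on a double-layer medium, which was developed for hot peppers.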